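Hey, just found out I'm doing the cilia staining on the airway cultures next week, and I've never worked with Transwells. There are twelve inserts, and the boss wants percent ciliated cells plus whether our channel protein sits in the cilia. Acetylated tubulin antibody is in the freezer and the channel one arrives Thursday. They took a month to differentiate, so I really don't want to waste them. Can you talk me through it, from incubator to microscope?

Stain them as whole mounts and image by confocal. Try one or two inserts first, cutting the fixed membranes into quarters to test the new antibody. Check that it isn't from the same species as the tubulin antibody, which is usually mouse.

1. Look for beating cilia, then remove mucus with two or three 10-minute apical soaks in warm PBS. Pipette against the wall and never touch the membrane.

2. Fix with 4% paraformaldehyde in both chambers for 15 to 20 minutes at room temperature, then wash three times. For 6.5 mm inserts, use about 200 µl above and 600 µl below. They keep for a week or two in PBS at 4°C. Leave the rest in culture until the pilot works, in case the channel needs cold methanol instead (10 minutes at minus 20°C).

3. Permeabilise in 0.2% Triton X-100 for 15 minutes and block in 3% BSA for an hour.

4. Add both primaries overnight at 4°C, starting around 1:1,000 for tubulin and 1:50 and 1:200 for the channel. Cut pieces need only 50 µl drops in a humid box.

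5. Wash three times, then add cross-adsorbed secondaries at 1:500 with DAPI and phalloidin for an hour or two in the dark. Phalloidin outlines cells for counting, but after methanol you will need ZO-1 instead.

6. Wash again and mount the cut-out membrane cells up in antifade, with a thin spacer to protect the cilia. An asymmetric notch helps you track which side is up.

7. Take z-stacks of at least five random fields per insert. Divide ciliated cells by total apical outlines, since nuclei include basal cells, and report one value per insert.

For localisation, use a 63x objective and side views, because projections can make apical membrane staining look ciliary. Tubulin is very bright, so scan sequentially and include a piece without channel primary to reveal bleed-through. Knockout cells or a second antibody would give the best evidence of specificity.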